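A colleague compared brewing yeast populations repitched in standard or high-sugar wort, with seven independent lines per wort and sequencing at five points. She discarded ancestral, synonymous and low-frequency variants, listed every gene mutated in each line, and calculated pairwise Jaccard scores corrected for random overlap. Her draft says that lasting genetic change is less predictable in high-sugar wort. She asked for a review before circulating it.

Serial sequencing usually picks up mutations that appear in one sample and never again. Some are real and some are errors, but either kind, when confined to one line, can enlarge a pair's gene union without adding shared genes. More of them in high-sugar wort could produce the draft's result. Her cutoff lets brief peaks through, and her random-overlap correction leaves the swollen union intact.

She should return to individual mutations, count their detections within each line, and build additional gene lists from those seen twice or more, regardless of fixation. For the original and reduced lists alike, she should report the difference in mean within-wort Jaccard score, with a test that permutes line labels.

She should then compare transient-only gene counts across worts, depths and batches. If high-sugar lines have more and the difference largely disappears, dilution is the probable explanation. If it remains, transients cannot be the only reason. Her claim must rest on the reduced lists, and she should check whether reinstating high-frequency mutations new to the final sample alters it.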